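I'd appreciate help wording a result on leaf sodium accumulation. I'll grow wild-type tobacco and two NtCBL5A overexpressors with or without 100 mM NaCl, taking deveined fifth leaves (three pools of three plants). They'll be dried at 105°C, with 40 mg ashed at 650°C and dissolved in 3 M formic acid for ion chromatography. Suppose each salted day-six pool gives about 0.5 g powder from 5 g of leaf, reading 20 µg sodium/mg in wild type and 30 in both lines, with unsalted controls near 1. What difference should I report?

Your measurement is per unit dry mass, so the first thing to check is whether differences in leaf water would change its meaning. To erase a 1.5-fold difference in sodium per unit tissue water, the overexpressors would need 50% more water per gram of dry matter. Every salted pool gives about 0.5 g from 5 g, however, so all are about 90% water and the ratio holds. Your readings correspond to 2 versus 3 mg sodium per gram fresh weight, or roughly 97 versus 145 mM in bulk tissue water.

Ashing at 650°C could also lose some sodium. To create this difference, though, recovery from wild type would have to be a third lower than from both transgenic lines. That is unlikely for equal masses of similar leaf powder ashed together, and a shared proportional loss would leave the ratio intact.

I would report a difference of 10 µg/mg dry weight, or 50%, along these lines: "After six days of 100 mM NaCl, deveined fifth leaves of both NtCBL5A-overexpressing lines contained approximately 50% more sodium than wild type (30 versus 20 µg/mg dry weight; n = 3 pools of three plants each). Unsalted controls contained approximately 1 µg/mg, and water content in salted leaves was similar across genotypes, at approximately 90%." This supports greater sodium accumulation in the leaf blade, without specifying how it is divided among vacuole, cytosol and apoplast.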